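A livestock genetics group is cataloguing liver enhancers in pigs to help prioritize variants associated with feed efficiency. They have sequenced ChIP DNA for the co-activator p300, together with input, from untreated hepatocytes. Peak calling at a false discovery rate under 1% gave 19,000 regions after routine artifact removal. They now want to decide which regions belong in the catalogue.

Consider how a region earns a peak. Transcription factors recruit p300 to active elements, where nucleosomes are displaced, so true sites should also be sensitive to DNase. Immunoprecipitation also recovers some unbound DNA unevenly, and that can beat input statistically even in closed chromatin. Since closed chromatin lies mostly away from promoters, these peaks look like enhancers. They can exceed a quarter of a stringent list, and they usually fail independent testing.

It follows that entry to the catalogue should require accessibility. Obtain a DNase map of pig hepatocytes or closely related material, such as pig liver. ATAC-seq is a plausible substitute. Take the strongest 250 bp of each peak, retain it only if it directly overlaps an open region, and file the remainder separately.

This sacrifices some real sites, and the supporting evidence is narrow, so check it locally. In two fresh ChIPs, test 10 to 15 random regions each from retained peaks, rejected peaks, and peakless open regions by qPCR. Only the first group should commonly reach twofold over negative control regions after input normalization.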